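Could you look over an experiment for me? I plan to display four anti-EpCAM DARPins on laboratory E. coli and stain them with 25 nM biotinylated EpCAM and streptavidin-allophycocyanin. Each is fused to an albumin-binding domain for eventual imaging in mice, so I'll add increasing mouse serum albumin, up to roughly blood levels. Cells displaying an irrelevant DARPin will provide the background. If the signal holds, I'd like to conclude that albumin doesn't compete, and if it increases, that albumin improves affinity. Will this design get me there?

Your only control cannot bind EpCAM, so it cannot show what albumin does to the signal of a protein that does. With small helical binders on staphylococci, biotinylated ERBB2 and streptavidin-phycoerythrin, near-physiological human albumin raises binders' signals while non-binders stay at background. Such a rise survives subtraction and can mask partial competition or resemble improved affinity. Your host, scaffold, target, dye and albumin all differ, so treat it as a risk to check. As written, the design supports neither conclusion.

1. Obtain a reference, an unrelated EpCAM binder that does not bind mouse albumin, and display it in the same strain without the albumin-binding domain.

2. Stain the reference and your irrelevant DARPin at 0 and 600 µM albumin in matched buffer. Use the albumin stock, EpCAM concentration and detection reagent intended for the main experiment.

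3. Run the full series, for example 0, 20, 100, 300 and 600 µM, keeping EpCAM at 25 nM. Since you want to interpret curve shapes, include both controls at every point.

4. Examine the controls first. If neither changes, a flat baseline is reasonable. If only the reference goes up, your baseline is moving. If the irrelevant DARPin goes up too, look for nonspecific staining. If the reference goes down, look for interference with EpCAM or its detection.

5. Plot each fusion beside the reference. A decline while the reference holds or increases suggests competition, and a tight albumin binder whose signal collapses can be read as competed. Don't divide one curve by the other as a correction, because different binders may gain by different proportions.

6. If you want to claim an affinity change, confirm it independently, for instance by surface plasmon resonance with and without albumin.

7. For any fusion that rises together with the reference, leave weak competition open and report that it retains EpCAM binding in mouse albumin.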